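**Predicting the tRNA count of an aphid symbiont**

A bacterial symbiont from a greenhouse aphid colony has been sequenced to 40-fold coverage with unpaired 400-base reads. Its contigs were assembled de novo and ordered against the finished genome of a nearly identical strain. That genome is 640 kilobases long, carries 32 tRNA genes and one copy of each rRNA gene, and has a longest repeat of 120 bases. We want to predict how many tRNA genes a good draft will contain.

Use the full reference count of 32, confirmed by running the same predictor on both genomes. This follows from how reads become contigs.

An assembler can place a repeat when reads cross it into unique sequence on both sides. When the repeat is longer than the reads, the contig breaks, and the whole locus may be omitted from the ordered draft. Depth does not change read length, so it cannot prevent this.

Let T be the reference total, R the tRNAs in repeated rRNA operons, and A the other tRNAs in repetitive arrays about a read long or longer. The expected count is then approximately T − R − A. In E. coli K-12, that leaves only about half.

In this symbiont, the rRNA genes occur once, so R = 0. Its longest repeat, at 120 bases, fits easily inside a 400-base read, so A = 0. The expectation is therefore 32 − 0 − 0 = 32.

Compare the draft directly with that number, and investigate any missing gene by aligning its region and inspecting the reads.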